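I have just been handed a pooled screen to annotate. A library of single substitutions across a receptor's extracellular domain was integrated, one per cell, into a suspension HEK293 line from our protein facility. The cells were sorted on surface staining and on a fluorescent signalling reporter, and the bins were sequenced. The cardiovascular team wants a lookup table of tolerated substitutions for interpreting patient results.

Each score arises from where cells land in the sorter after their own machinery has folded the variant. Ours are production cells, which might rescue a shaky receptor and put it in the wild-type bins on both sorts. Deeper sequencing would not expose that.

I will mark those scores provisional and repeat the sorts, with matched timing and controls, in disease-relevant cells and an unrelated non-production line. I will write "tolerated" only for substitutions that score as benign in both. Little is known about how often rescue happens, so I will plot the hosts against each other.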